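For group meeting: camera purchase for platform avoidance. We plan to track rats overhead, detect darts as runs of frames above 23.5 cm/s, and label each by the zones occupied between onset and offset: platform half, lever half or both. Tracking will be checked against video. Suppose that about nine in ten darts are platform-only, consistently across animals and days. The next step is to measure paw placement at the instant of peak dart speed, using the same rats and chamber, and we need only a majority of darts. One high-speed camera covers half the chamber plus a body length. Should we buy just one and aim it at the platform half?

Does the zone label tell me where peak speed occurs? That is what the purchase depends on. If darts were labeled by their endpoints, I would worry. A rat could peak near the lever and brake on the platform. But your label covers every zone occupied from onset to offset. The fastest frame must lie inside that run. So a platform-only dart peaks in the platform half.

Could the threshold clip off an earlier part of the movement? Yes, a rat might start slowly on the lever side. But those frames are below 23.5 cm/s, so they cannot contain the peak. Could a faster camera place the peak slightly differently? Probably, but the shift should be small beside a body length. That margin also covers paws that reach across the midline.

Might the darts be tracking jumps at the platform edge? You are checking against video, which should expose those. Might one rat or one stage of training drive the result? The pattern holds across animals and days. You are also keeping the same rats and chamber, so I have little reason to expect a change. Even a sizable drop from nine in ten would leave a majority.

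Will the paws be visible? From overhead, the body often hides them. That is a matter of camera angle, and a second camera on the lever half would not help. I would choose the mounting position with a quick ordinary video, from a low side angle or from below if the floor and platform allow it.

I am confident that one camera will cover peak speed in most darts, probably about nine in ten. Buy one and aim it at the platform half, with the spare body length extending over the midline.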